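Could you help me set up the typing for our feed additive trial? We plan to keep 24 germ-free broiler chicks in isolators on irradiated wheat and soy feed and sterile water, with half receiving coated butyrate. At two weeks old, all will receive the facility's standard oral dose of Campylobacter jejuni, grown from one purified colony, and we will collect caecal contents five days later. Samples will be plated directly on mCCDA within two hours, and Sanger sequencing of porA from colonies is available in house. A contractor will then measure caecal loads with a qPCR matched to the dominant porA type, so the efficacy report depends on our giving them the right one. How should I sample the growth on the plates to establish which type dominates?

Picking only a few colonies would mislead if the caeca held a mixture of porA types, so the sampling effort depends on whether a second type has any plausible source.

Conventional broilers can carry several strains, but these chicks are germ-free, housed in isolators and given irradiated feed and sterile water. Their only Campylobacter should descend from one purified colony. Selective plating can favour one strain over another, but with one strain there is no ranking to distort. Direct plating within two hours also avoids enrichment bias and limits loss of viability.

The strain could change within the birds. However, the rapid switching typical of C. jejuni mainly involves homopolymeric tracts in other genes. Point mutations in porA are possible, but one is unlikely to take over across birds within five days. Butyrate may alter the load, but there is no particular reason to expect it to select a new allele that quickly.

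That leaves an isolator breach or a mislabelled stock. A breach would have to introduce a second Campylobacter able to compete with a deliberate challenge, which is remote. A wrong label would not matter, because the contractor will receive the sequence actually recovered. Sequencing many colonies per bird would therefore almost certainly return the same allele repeatedly.

Pick one well-isolated, typical colony per bird from about three birds in each treatment group, choosing them so that every isolator is represented. Sequence porA in both directions and send the contractor the consensus sequence. All the colonies are expected to carry the same allele, that of the inoculum, and confidence in this is high because the design admits only one founding clone.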